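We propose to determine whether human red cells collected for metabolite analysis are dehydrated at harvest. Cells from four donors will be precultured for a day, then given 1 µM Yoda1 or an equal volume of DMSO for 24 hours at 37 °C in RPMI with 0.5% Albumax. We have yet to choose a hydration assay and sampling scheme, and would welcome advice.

Solvent effects on the membrane are the obvious objection, but your matched DMSO control covers them.

I considered whether one measurement would do, since a lone endpoint can turn a late response into an apparent failure. Toxoplasma parasites that grow slowly under a drug, for instance, pass for dead when counted on the untreated parasites' schedule. Your medium does impose a lag. This dose dehydrates cells within 30 minutes in saline with 2 mM calcium, but takes about 6 hours in RPMI/Albumax, so a 3-hour reading would miss it.

That error requires a deadline that falls before the response, and your 24-hour harvest comes well after onset. Ordinary osmotic fragility at harvest will serve. Add 10 µL of suspension to 250 µL of graded hypotonic saline, centrifuge after 5 minutes and read supernatants at 415 nm. Half-maximal lysis at a lower tonicity than vehicle indicates dehydration.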